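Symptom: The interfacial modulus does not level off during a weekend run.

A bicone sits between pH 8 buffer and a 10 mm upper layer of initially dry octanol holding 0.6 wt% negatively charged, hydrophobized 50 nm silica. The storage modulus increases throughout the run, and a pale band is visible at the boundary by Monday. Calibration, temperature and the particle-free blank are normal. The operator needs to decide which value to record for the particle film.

Likely cause: The bicone may be shearing sediment. Oil/water interfaces are usually negative and can repel even hydrophobized negative silica. However, water absorbed by octanol appears to weaken repulsion between particles, which then clump and accumulate above the boundary.

Misleading checks: Stokes' law predicts negligible settling for single nanoparticles, but aggregates fall much faster. Presaturating the octanol exposes the particles to water immediately and may increase deposition. A rise that persists afterward does not demonstrate adsorption.

Action:

1. Test the effect of water directly. Prepare the dispersion in dry, partly wet and saturated octanol, plus dry octanol over buffer. Leave all four for a whole weekend, recording haze and supernatant concentration at intervals. Match the cell's material and oil depth, because plastic tubes may not show settling that occurs in other vessels.

2. Calculate the deposit in monolayers as N ≈ ΔcH/(0.6ρd). Here Δc is the mass concentration lost, H the oil depth, ρ the particle density and d the diameter. This dispersion holds about 5 kg/m³. With ρ at 2,200 kg/m³, losing just a tenth would deposit roughly 75 monolayers.

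3. If wetter samples settle sooner, begin with dried oil and use only data collected before appreciable deposition. Never record an amplitude sweep on the sediment as a film property.

4. Check adsorption separately by pendant drop tensiometry at several pH values against a particle-free blank. Include positively charged particles as a positive control if available. Lower tension supports adsorption provided impurities are ruled out, while unchanged tension cannot exclude sparse coverage.

5. When haze and unchanged tension accompany the missing plateau, record probable sedimentation with no evidence of spontaneous adsorption.

Limits: Support for this diagnosis is indirect and confined to one silica/octanol system, and the effect of presaturation on the modulus is inferred from settling. Establish the cutoff time locally. The diagnosis does not predict emulsification, where vigorous mixing can drive the same particles onto droplets.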